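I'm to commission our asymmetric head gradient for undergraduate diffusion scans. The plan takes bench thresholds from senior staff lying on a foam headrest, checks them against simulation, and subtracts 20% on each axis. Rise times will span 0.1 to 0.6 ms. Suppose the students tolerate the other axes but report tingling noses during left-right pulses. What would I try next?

I'd be carrying one margin across three measurements that needn't be equally sensitive to test conditions. Wherever that happens, the insensitive ones can transfer acceptably while the sensitive one is far off.

Here the sensitive one is left-right, which stimulates the face. Its threshold climbs with age, and with footward displacement at perhaps 20 mT/m per centimeter. Shoulders prevent overinsertion, so headrest errors probably run outward. Both would inflate my limit, and blaming a few nervous students would leave it too high.

That axis can have a much lower scanner threshold than bench and simulation suggest, even when the others roughly agree, so I'd measure it directly. I'd recruit 20–30 people of undergraduate age, since recalling the staff preserves their age bias. I'd use the real RF coil at deepest insertion, verify the glabella's offset on localizers, and ramp to first sensation at several rise times. Then I'd repeat at 2 and 4 cm footward to get our own slope.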